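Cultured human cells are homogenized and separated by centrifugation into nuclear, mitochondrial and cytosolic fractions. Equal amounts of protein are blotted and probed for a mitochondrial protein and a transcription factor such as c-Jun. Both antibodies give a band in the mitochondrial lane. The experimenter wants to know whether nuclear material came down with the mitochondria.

Consider the two ways a marker can reach that lane:

Observed signal = signal from nuclear carryover + signal from protein residing in mitochondria.

A band demonstrates carryover only if the second term is negligible or known. For c-Jun and Jun-D, neither can be assumed. Both reside in mitochondria in some human cells, including HepG2, and their mitochondrial share is not established. One measurement therefore leaves two unknowns, with no baseline to subtract. Further spins reduce the first term, but they cost material and leave the resident protein in place.

The solution is to choose a marker whose second term is effectively zero. Histone H3, a structural component of nuclear chromatin, serves this purpose.

Probe 15–20 µg of each fraction for H3, VDAC1 and tubulin. Require strong nuclear H3, since a failed detection also gives a blank lane. Accept mitochondria with enriched VDAC1, faint tubulin and little or no H3 on a long exposure, whatever their Jun signal. Clear H3 calls for another low-speed spin or gentler homogenization.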